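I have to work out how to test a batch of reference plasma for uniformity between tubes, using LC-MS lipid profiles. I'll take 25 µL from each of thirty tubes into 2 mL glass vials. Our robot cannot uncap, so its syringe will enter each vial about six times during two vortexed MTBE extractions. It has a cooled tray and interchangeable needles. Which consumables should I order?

Catalogs describe a closure as it arrives, but mine will spend most of the procedure with holes in it. After a layered material has been breached, agitated solvent can reach all of its layers, so I have to choose by the least resistant one.

The tempting order is PTFE/silicone, for its inert face and its ability to reseal. Six entries would fracture that face, and MTBE would strip polysiloxanes from the backing. They can suppress lipid ions, and if they did so unevenly, I might reject a uniform batch.

I'll order plain PTFE discs with nothing behind them, expecting polysiloxane peaks to be over a hundred times smaller. The needle has to suit them. Blunt tips occasionally cut out plugs, and conical tips with a bottom opening still clog, so I need the conical side-port type, style 5. Losing the reseal is manageable if I add labeled standards first, set the tray to 4°C and work promptly. Before using any reference material, I'll put blanks through all six entries and both extractions, and check for siloxane peaks, debris and leaks.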